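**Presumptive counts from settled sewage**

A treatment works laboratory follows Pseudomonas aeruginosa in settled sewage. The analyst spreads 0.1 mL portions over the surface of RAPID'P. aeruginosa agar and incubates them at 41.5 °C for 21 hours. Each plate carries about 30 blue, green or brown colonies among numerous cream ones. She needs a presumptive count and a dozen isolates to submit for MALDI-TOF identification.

Most analysts would count the coloured colonies and submit well-separated ones, and that is right here. An extra streak on the same agar pays when colonies have grown on a filter. With effluent, roughly a quarter of those fail on direct contact with the medium, nearly all of them other species. These samples were spread on the agar itself, so every colony has already passed that test. Count blue, green and brown colonies, divide by 0.1 mL for the presumptive concentration, and send twelve for identification, including brown-tinged ones.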